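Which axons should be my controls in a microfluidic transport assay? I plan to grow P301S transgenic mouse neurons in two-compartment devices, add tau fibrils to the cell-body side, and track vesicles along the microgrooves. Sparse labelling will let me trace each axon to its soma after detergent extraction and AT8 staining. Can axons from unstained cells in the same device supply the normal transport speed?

Only if their staining and transport match unseeded P301S neurons, so run unseeded devices alongside. Seeded P301S cultures carry diffuse and punctate AT8 outside the inclusion-bearing cells, and extraction washes it away. Whether it impairs those cells is still undecided.

Not every lab sees the same pattern, so test spare seeded and unseeded devices with and without extraction. If unextracted AT8 tells their inclusion-free neurons apart, use it for classification. If it doesn't, just score inclusions by MC1, pFTAA or extraction. Until neighbours qualify, take normal speed from the unseeded devices.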